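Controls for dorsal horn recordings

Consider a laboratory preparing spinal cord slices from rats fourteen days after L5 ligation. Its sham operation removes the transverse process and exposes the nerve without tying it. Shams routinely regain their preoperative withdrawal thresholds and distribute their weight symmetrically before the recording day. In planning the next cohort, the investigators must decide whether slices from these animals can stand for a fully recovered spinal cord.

Grade the intensity of responses far above withdrawal threshold, in shams and age-matched naive rats alike. At two weeks, the operated-side paw may remain hyperalgesic even though threshold and stance are normal, because neither measure probes strong stimuli.

Before surgery and at the endpoint, apply filaments from about 0.008 to 100 g to each hind paw, five times each and at least five seconds apart. Assign 0 to no response, 1 to contraction alone, 2 to withdrawal, 3 to moving the body away and 4 to licking or biting. Threshold is the interpolated force giving a mean of 1.2. For both sessions, integrate max(mean score − 1.2, 0) from the preoperative threshold to the highest force. The increase in area, floored at zero, is the hyperalgesia score. Signed changes should also be examined.

Recovery requires a sham-naive confidence interval that excludes a meaningful excess, judged against naive repeatability. Otherwise, shams count only as surgical controls. Naive slices are needed in either case. Support for lingering hyperalgesia is limited and varies among laboratories, so each should test its own preparation.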